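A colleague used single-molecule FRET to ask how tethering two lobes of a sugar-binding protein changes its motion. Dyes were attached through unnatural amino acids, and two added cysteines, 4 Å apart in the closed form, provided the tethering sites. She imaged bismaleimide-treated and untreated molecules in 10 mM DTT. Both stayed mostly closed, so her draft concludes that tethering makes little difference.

That conclusion is premature, because the untreated molecules should be presumed tethered too. Such close cysteines can form their own disulfide, which may persist in 10 mM DTT. Image both preparations, plus protein lacking the pair, across 0–150 mM fresh DTT. Opening confined to untreated mutant implicates a disulfide, since bismaleimide links resist reduction. Compare motions at the lowest concentration where that opening plateaus, keeping it in the imaging buffer. More than 50 mM may be necessary, although evidence is limited to one helicase, so let this titration decide.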